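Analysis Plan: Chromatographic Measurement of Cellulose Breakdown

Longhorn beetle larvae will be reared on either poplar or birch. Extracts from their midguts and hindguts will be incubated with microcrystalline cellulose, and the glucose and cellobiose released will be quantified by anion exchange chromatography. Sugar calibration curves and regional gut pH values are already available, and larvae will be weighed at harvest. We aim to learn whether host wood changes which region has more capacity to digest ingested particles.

The primary outcome will be the hindgut to midgut ratio of luminal activity, calculated within each replicate and compared between diets. Chromatography identifies sugars but cannot reveal where the responsible enzyme sat. With whole segments, a rise in midgut wall enzymes, which probably never contact particles, would look like greater capacity to attack wood.

Separation will therefore precede disruption. Segments and the peritrophic membrane will be slit in cold buffer at regional pH, and all contents gently rinsed free. Walls and contents will be sonicated separately and centrifuged at 20,000 × g for 10 minutes at 4°C. Supernatants and mild detergent extracts of pellets will each be assayed, with blanks for sugars already present.

We will compute µmol product per minute × (extract volume/assayed volume)/body mass, summing across extracts and hindgut compartments. Wall activity will be a secondary outcome.

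Because the division between wall and lumen is poorly documented across species, we will report it for each diet. Additional intact segments will test recovery, with a deficit in the summed fractions suggesting handling losses.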